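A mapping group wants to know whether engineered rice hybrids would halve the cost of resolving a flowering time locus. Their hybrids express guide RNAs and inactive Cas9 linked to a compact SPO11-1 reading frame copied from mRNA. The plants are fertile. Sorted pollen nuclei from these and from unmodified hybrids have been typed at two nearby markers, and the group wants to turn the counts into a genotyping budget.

The number of plants needed per breakpoint is proportional to 1/r, where r is the true recombinant frequency. Halving the screen therefore requires doubling r.

Extra crossovers first require an active protein. An intronless rice fusion may be inactive despite a correct frame, and these plants' fertility could come entirely from their native gene. Rebuild with the intron-containing gene, then require rescue of spo11-1 null plants against dCas9-only controls.

Next consider how a nucleus gets called recombinant. Either it really is, with probability r, or it is mistyped, with probability b. Both are rare, so the observed frequency is approximately r + b. Pollen pooled from the two inbred parents has r = 0, so typing it beside both hybrids reveals b, usually a few per thousand and comparable to r.

It follows that the relative screening cost is (control − b)/(test − b). Omitting b pulls this toward one and conceals savings. Show both versions, carrying through the uncertainty of all three counts.

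Even active fusions have a mixed record across laboratories, so reproduce the gain in offspring before cutting the budget.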